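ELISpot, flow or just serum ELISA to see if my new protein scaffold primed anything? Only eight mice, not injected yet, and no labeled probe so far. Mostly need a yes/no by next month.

Use serum ELISA. It needs no labeled probe, shows whether you induced class-switched antibody, and leaves the mice available for boosting.

Bleed all eight before injection. Give six about 10 µg of scaffold subcutaneously in an adjuvant such as AddaVax, and give two adjuvant alone. Bleed on days 14 and 21. Coat plates overnight at 2 µg/ml, run threefold serum dilutions from 1:100, and detect with an Fc-specific anti-mouse IgG. I'd call it a yes if most immunized mice show a titratable signal at dilutions at least tenfold beyond their own pre-bleeds, with the controls staying flat.

Include wells coated with an unrelated protein carrying the same tag and made in the same host, so antibodies to tags or contaminants don't fool you. An anti-tag antibody also makes a handy positive control for coating.

If day 14 is weak or negative, boost on day 21 and bleed on day 28, bearing in mind that a positive then shows immunogenicity after two doses. ELISpot is the better choice if you mean T cell priming, in which case restimulate splenocytes with overlapping peptides at the final harvest. Flow can wait until you have a probe, since total germinal center counts won't establish specificity.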